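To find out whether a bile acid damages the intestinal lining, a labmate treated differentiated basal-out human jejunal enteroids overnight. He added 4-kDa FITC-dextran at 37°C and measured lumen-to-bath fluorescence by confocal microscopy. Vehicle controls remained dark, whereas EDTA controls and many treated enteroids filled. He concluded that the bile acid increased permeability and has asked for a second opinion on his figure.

These images arise when dextran diffuses through gaps in the epithelium. Brightness becomes misleading when cells pump a probe inward, as differentiated basal-out enteroids can do with Lucifer yellow, probably via BCRP. He used 4-kDa dextran, which that pump does not carry, so his reading stands. Reports of dye accumulation vary among labs, making it worth checking controls in every run, and his behaved properly. He should report the fraction exceeding a cutoff between vehicle and EDTA ratios, noting that dextran can miss small defects.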